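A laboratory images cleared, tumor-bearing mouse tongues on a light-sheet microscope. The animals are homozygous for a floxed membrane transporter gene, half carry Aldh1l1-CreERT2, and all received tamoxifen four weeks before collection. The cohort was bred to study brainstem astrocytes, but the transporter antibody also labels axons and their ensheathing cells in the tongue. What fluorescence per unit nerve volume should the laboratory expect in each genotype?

Nerve fluorescence sums contributions from axons, vessels and Schwann cells. Set the Cre-negative total to 1 and the Schwann cell share to f.

A strictly astrocytic driver would leave this total alone. However, Aldh1l1 occurs in S100-positive tongue Schwann cells, and this driver can lower a floxed protein in those nerves. Let r be the fraction of Schwann cells losing both alleles. Their contribution, f × r, decays with half-life h, leaving f × r × 2^(−t/h) at time t after deletion. Adding the untouched portion, 1 − f × r, gives:

Remaining signal = 1 − f × r × (1 − 2^(−t/h)).

Expect dimmer nerves in Cre-positive mice, with residual signal, unless the transporter is mainly axonal or very long-lived.

The evidence covers one protein and leaves r unknown. Co-stain Aldh1l1 with S100, and count Cre reporter activation among SOX10-positive nerve cells as a rough guide. Then segment glia using S100, subtract background, and compare genotypes with one mean per mouse.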